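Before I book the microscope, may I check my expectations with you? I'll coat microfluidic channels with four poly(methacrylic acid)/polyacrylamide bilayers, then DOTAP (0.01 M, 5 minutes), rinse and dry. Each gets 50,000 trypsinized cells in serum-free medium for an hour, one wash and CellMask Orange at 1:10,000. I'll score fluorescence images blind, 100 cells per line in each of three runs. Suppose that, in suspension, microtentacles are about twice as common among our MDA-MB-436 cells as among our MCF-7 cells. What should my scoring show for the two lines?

Cationic DOTAP could perturb membranes as well as hold them. Microtentacles, however, arise from microtubules pushing against the actin cortex, and a small lipid contact supplies no matrix ligands to drive spreading. Rinsing removes most free lipid. Erasing a twofold difference would require something like halving the frequency in MDA-MB-436 alone, which is unlikely within an hour.

The medium also acts on the coating. These bilayers are hydrogen bonded, so at neutral pH the polyacid ionizes and an uncrosslinked film can shed material. This matters if cells then wash away selectively or spread, but the assay needs only enough residual coating to hold rounded cells, and an hour without serum allows little spreading. A brightfield look after the wash would reveal heavy loss or flattening.

Serum-free medium will not quench trypsin, so it should be neutralized or washed out before loading. CellMask at 1:10,000 should barely disturb the membrane during brief imaging, and it outlines protrusions in both lines.

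The scoring should therefore show rounded, tethered cells, with microtentacles about twice as common in MDA-MB-436 as in MCF-7, at frequencies near those in suspension.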